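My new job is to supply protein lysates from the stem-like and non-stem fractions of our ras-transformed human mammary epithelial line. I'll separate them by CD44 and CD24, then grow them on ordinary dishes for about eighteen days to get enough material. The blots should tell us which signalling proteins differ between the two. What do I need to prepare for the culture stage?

Sorted identity depends on the medium afterwards. In attached HMLER cultures, serum-free mammosphere medium leaves stem-like cells mixed with epithelial ones within a fortnight, and the non-stem fraction dies. I'd be blotting a mixture with nothing to compare it against. Complete medium with 10% serum preserves both for roughly a month.

Labs get differing results, so I need a 14-day pilot of both fractions in each medium, judging survival, morphology and CD44/CD24 against the fresh sort. I'll prepare complete medium as my default and scale up once it passes.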